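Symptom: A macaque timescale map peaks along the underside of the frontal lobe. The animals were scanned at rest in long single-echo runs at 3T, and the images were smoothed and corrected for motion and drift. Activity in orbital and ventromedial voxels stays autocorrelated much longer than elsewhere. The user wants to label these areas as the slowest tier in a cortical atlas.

Possible cause: Near air-tissue boundaries, poor signal can behave like slow noise and lengthen autocorrelation despite routine denoising. Assuming that dropout only shortens timescales can therefore put an artifact in the atlas. Human findings are mixed, and the effect needs checking in your animals.

Check: Divide each voxel's temporal mean, taken before denoising, by its standard deviation to obtain temporal signal-to-noise ratio (tSNR). Fit A(t) = a·exp(−bt) + c to about 100 seconds of autocorrelation lags. Calculate decay time as ln[a/(0.1 − c)]/b, flagging fits with c ≥ 0.1. Plot it against tSNR and look for a downward slope.

Remedy: Regress decay time on tSNR and keep the residuals. Do this separately for an independent acquisition, preferably from another scanner, and correlate the residual maps. Label only features that recur, bearing in mind that shared anatomy can reproduce artifacts too. Confirm that the region still outlasts sensory cortex at matched tSNR.

Limits: Stronger filtering or multi-echo denoising could weaken the slope, and unsmoothed, high-resolution data could reverse it. Vary your smoothing and filtering to find out.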